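Phage T4 hangs sugars on the bases of its DNA. Measure that DNA with a fluorescent dye and you get too low a concentration, probably because the sugars interfere, so you add too much to your sequencing pool.

In a veterinary laboratory, primers made for a reference bacterium miss a second version of a drug's target gene. A mutation there goes unread, and the isolate looks susceptible. Each tool works on the standard form and shortchanges the variant.

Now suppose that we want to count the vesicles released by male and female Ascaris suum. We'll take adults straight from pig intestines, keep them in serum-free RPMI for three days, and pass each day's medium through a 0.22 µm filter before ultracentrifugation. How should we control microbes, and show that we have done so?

We need an all-clear for a very mixed population, and tests built around typical members will neglect the odd ones. Choose agar and endotoxin testing, and you have chosen the dye and the reference primers. Our variant is mycoplasma, which eludes both, can slip through that filter and may be counted as worm vesicles.

No analogy will tell you the treatment. You have to know that mycoplasma can survive washing, penicillin, streptomycin and amphotericin B. So add ciprofloxacin to those drugs, using 10 µg/mL in all washes and 5 µg/mL for the entire culture. Then test each day's harvest with a mycoplasma PCR or luminescence kit, plate it too, and count only what passes both.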